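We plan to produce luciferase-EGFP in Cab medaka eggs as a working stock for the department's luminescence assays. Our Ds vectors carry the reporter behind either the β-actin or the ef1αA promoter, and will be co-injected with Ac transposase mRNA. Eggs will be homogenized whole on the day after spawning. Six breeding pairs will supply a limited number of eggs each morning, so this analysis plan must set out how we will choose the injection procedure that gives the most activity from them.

A quick comparison using the customary cytoplasmic injection would find the promoters about equal and miss the most productive condition. The ef1αA plasmid gives about 3.5 times as much luciferase activity per unit of total protein in one-day fluorescent eggs when it is delivered to the yolk. The β-actin plasmid gains nothing there, which leaves ef1αA about fivefold ahead at that site. Our candidate procedure is therefore ef1αA in the yolk, and our main comparison will be between injection sites.

**Preparation.** We will make one mixture with final concentrations of 10 ng/µL ef1αA Ds plasmid and 100 ng/µL Ac mRNA.

**Allocation.** Each clutch will be divided at the one-cell stage into a yolk group, a cytoplasm group and an uninjected group. Both injected groups will receive the same volume, fixed within 2–4 nL, and we will record how many eggs are injected in each.

**Harvest.** Eggs will be held at 28°C until one day after fertilization. We will count survivors, expecting roughly 70% in the yolk group and 80% in the cytoplasm group. Fluorescent eggs will be lysed whole, since the signal after yolk injection lies mainly in the yolk. Uninjected eggs will be processed identically.

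**Primary outcome.** For each group, we will calculate:

Yield = (total lysate activity − background for the same number of uninjected eggs) ÷ number of eggs injected.

This denominator includes eggs that die, so the survival cost is built into the result. The percentage of fluorescent eggs will play no part in ranking, as most survivors glow even under conditions that yield little.

**Replication and decision.** We will repeat the comparison on a few clutches and compare sites within each clutch. If the yolk group gives the higher yield across them, we will produce the stock by yolk injection of the ef1αA mixture.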